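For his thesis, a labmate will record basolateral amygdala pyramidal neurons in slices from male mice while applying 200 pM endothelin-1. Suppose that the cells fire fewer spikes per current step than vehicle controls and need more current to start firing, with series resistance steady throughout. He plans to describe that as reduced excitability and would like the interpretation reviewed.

That interpretation would be right. Endothelin-1 becomes hard to interpret in these slices at 1 nM and above, where evoked firing vanishes and, on less solid evidence, vessels contract and recordings deteriorate. Such silence needs proof of a healthy, stable cell before it counts as inhibition.

He is using 200 pM, however, and his cells would still be spiking in steady recordings. Slower firing with a higher threshold current is the established response at that concentration. He should make his usual comparison with vehicle and report reduced excitability.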